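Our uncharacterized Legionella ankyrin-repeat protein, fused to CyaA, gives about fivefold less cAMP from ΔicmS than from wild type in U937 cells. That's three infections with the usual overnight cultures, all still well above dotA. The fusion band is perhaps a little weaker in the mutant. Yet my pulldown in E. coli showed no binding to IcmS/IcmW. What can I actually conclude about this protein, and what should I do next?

Your protein is very likely a Dot/Icm substrate, but you can't yet call it IcmS-dependent. Overnight cultures have usually entered stationary phase, when cells lacking IcmS degrade the coupling protein DotL. That lowers export even of adaptor-independent effectors, and matching growth phase won't fix it because only the mutant loses DotL. The weaker band could also explain some of the fivefold drop. The negative pulldown doesn't exclude binding, since the interaction may be transient or the protein poorly folded in E. coli.

I would next compare wild type, ΔicmS, complemented ΔicmS and dotA. Induce in early exponential phase for about 2.5 hours and harvest in late exponential phase, when Dot/Icm already works and DotL is intact. Include SidG or SdeA as an IcmS-dependent control and RalF as a largely independent one. Infect triplicate wells at an MOI of about 30 for one hour, and blot twofold dilutions of each inoculum for CyaA, with a loading control such as ICDH.

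If the cAMP drop clearly exceeds the protein difference, is rescued by complementation and spares RalF, you can call delivery partially IcmS-dependent. If it disappears, your protein is probably independent. If protein and cAMP fall together, reduce induction in wild type until the bands match and compare again. If RalF drops too, harvest earlier and blot for DotL if you can, then check host cell contact.

Revisit binding only after that, coexpressing IcmS and IcmW together with your protein, confirming solubility and including a known binder. If that stays negative, try crosslinking and co-immunoprecipitation from Legionella. You can report dependence without demonstrating binding.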